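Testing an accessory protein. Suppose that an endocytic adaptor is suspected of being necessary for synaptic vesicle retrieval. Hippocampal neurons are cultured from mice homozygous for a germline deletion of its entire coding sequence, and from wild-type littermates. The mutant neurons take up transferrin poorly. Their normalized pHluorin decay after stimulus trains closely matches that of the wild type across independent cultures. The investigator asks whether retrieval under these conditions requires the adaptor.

Normal function can mislead when depletion leaves some protein behind. With clathrin, a remnant too small for transferrin uptake may still support retrieval, which fails only on deeper loss. Reports on this vary, so partial depletions should be checked against measured residual protein.

Here, the neurons have never had the coding sequence, so there is no remnant and no depletion series to run. Compare initial decay slopes with their confidence intervals, and conclude that the adaptor is dispensable for retrieval under these conditions. As with any knockout, other proteins may compensate.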